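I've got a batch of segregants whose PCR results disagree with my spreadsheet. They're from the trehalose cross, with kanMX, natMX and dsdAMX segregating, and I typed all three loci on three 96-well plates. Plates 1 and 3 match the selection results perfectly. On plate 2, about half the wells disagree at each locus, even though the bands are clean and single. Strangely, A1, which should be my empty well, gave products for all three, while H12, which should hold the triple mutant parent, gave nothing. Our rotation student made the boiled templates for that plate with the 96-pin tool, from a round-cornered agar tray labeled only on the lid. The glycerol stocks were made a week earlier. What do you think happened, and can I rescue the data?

Plate 2 was almost certainly rotated 180 degrees when the templates were pinned, and you should be able to rescue all of it. That swaps A1 with H12, exactly as your controls show, and unrelated segregants agree at each locus half the time by chance. With only the lid labeled, the tray could easily have been turned around.

1. Keep the original calls and remap a copy, so that rows A to H become H to A and columns 1 to 12 become 12 to 1. B3 becomes G10, for example. If your wells are listed in order, just reverse the list of PCR results.
2. Compare this with the selection results. Near-perfect agreement at all three loci confirms the rotation, and you only need to retype any leftover mismatches.
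3. Check four to six strains from the glycerol stocks by PCR, choosing wells where the two orientations predict different genotypes. The stocks predate the pinning, so they should match your spreadsheet as it stands.

If remapping doesn't restore agreement, make fresh templates from the stocks and repeat that plate. Also check the orientation of anything else pinned from the same tray, especially growth assays.

Next time, mark A1 on the tray base and give each plate a different empty well, which identifies both the plate and its orientation.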